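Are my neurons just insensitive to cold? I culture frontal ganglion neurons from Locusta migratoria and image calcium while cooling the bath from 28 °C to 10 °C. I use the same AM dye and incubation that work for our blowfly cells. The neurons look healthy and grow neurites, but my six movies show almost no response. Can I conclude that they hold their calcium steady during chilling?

You cannot tell yet. Cultured locust neurons can rapidly clear several common AM dyes from their cytosol by sequestration and export, so your blowfly recipe may leave little working indicator. Try Cal-520 AM at 8 µM for 90 minutes at 30 °C in HEPES-buffered L15. It works in antennal lobe cultures but needs checking in your ganglion. With each dye, add the ionophore calcimycin at 5 µM, early in some dishes and late in others. Weak responses implicate the dye. Interpret cooling only after both time points give strong signals.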